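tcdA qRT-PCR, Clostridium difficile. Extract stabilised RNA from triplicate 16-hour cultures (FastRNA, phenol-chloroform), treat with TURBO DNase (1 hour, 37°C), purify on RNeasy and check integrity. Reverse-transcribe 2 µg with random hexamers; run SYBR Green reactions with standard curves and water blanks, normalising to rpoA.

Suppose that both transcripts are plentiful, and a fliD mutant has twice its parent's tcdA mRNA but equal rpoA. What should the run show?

The run should show about twice as much rpoA-normalised tcdA in the fliD mutant as in its parent. At near-100% efficiency, tcdA will cross threshold about one cycle earlier in the mutant, while rpoA will cross at about the same cycle in both, giving a ΔΔCt near −1. Water blanks should stay negative.

Surviving genomic DNA would amplify with the same primers, and water blanks would not reveal it. To flatten a twofold difference appreciably, however, it would have to supply a sizeable share of the template. Each gene is present at only one copy per chromosome, both transcripts are plentiful, and an hour of TURBO DNase after phenol-chloroform extraction should remove nearly all the DNA. As a rough illustration, even a residue equal to 1% of the parent's tcdA cDNA in both samples would only change the ratio from 2.00 to 1.99, far less than the scatter between cultures. The standard curves account for any difference in primer efficiency, so the measured ratio should be close to two.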